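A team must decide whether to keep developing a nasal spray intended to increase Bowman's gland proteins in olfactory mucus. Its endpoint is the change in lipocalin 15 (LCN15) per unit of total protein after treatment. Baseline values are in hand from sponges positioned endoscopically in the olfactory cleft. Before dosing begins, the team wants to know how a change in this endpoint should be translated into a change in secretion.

Each sample mixes olfactory protein with protein from elsewhere. If its olfactory share is f, and olfactory secretion contains g units of LCN15 per unit protein, the measured ratio is approximately fg. Hence

measured fold change ≈ (g after/g before) × (f after/f before).

When f is small, merely halving respiratory protein nearly doubles the endpoint. A spray that dries the nose could look effective. The decision therefore needs a high f, which neither endoscopic placement nor protein yield guarantees. Cleft sponges probably collect mostly respiratory mucus, whereas a small head-down lavage gives roughly tenfold more LCN15 per unit protein.

Repeat the baselines by lavage. With the participant kneeling, forehead on the floor, leave 1 mL of 37°C saline in one nostril for one minute. Collect the drainage on standing, snap-freeze it, and store at −80°C. Repeat after treatment and compare LCN15/protein, in which saline volume cancels.

Because the evidence is sparse, check enrichment at each visit by dividing that ratio by the ratio from a ten-minute nostril sponge. Recheck posture if it is low.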